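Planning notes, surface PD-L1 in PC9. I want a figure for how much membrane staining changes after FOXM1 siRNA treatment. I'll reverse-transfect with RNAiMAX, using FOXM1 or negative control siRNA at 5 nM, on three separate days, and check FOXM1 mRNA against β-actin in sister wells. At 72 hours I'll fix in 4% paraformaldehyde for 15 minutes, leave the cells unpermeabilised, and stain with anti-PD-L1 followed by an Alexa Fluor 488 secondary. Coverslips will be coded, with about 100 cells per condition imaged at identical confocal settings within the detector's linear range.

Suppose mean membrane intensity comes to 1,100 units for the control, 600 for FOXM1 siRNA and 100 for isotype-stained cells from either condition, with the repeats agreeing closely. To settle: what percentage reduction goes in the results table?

If the tabulated percentage proved wrong despite good knockdown and close repeats, the fault would have to be something reproduced in every experiment. One candidate is that the siRNA lowers PD-L1 by silencing an unintended transcript. Neither the negative control, which has a different seed sequence, nor the FOXM1 mRNA measurement would reveal this. Using 5 nM reduces that possibility without removing it. However, the figure sought is the change after treatment with this siRNA, and even an entirely off-target effect would leave that number intact. A second siRNA or a rescue becomes necessary only for attributing the change to FOXM1 loss.

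Another candidate is that paraformaldehyde makes some membranes leaky, admitting antibody to intracellular PD-L1, which an isotype control would not expose. To distort the result appreciably, that pool would have to supply a substantial part of the signal at the cell edge and respond differently from the surface pool. With brief fixation, no detergent and confocal measurement at the membrane, this is unlikely.

What remains is the background. The isotype signal is 100 units in both conditions and detection is linear, so it can be subtracted directly. Specific staining is 1,000 units in the control and 500 after FOXM1 siRNA. The raw means would give about 45%, understating the change because they include signal unrelated to PD-L1.

The table should report a 50% reduction in isotype-corrected membrane PD-L1 staining, relative to negative control siRNA, at 72 hours.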